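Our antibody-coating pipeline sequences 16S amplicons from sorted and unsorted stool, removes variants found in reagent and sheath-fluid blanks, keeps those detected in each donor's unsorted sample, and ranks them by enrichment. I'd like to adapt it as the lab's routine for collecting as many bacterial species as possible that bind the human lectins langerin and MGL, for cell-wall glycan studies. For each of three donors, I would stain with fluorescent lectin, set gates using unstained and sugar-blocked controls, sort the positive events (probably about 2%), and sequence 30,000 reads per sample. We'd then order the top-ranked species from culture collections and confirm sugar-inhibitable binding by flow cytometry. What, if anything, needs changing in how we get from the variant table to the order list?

The goal is to collect as many binding species as possible, so each step should be judged by which true binders it could lose. With 2% of events sorted, a species whose cells all bind is enriched at most about fiftyfold. At equal sequencing depth, the sorted sample can therefore reveal binders about fifty times rarer than the unsorted sample can.

Consider such a binder at one cell in 100,000. Among 30,000 reads, it should yield about 15 in the sorted sample but only 0.3 in the unsorted sample, where it will be missed roughly three times in four. Even at one in 30,000, it yields about 50 sorted reads and is missed in the unsorted sample over a third of the time. Requiring detection in unsorted stool would thus discard clear candidates. Their number is unknown, but stool has many rare species, and a rare binder is as useful as a common one once cultured.

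That requirement does guard against contamination, which matters in small sorted samples. However, the blanks already address reagent and sheath-fluid contaminants, and the final test of sugar-inhibitable binding should reject nonspecific binders and cells carried along in clumps. A false candidate costs one culture and assay, whereas a discarded binder is never tested.

Ranking faces the same shortage of reads. A zero denominator makes enrichment undefined, and differences between zero, one and two reads are mostly noise. Nevertheless, 15 sorted reads against none is good evidence of enrichment, which a confidence bound can express.

The plan should therefore keep the blank filtering and drop the requirement for detection in unsorted stool. Retain variants with about ten or more sorted reads in any donor, rank them by a lower confidence bound on enrichment that accommodates zero counts, and collapse them to species for ordering and confirmation.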